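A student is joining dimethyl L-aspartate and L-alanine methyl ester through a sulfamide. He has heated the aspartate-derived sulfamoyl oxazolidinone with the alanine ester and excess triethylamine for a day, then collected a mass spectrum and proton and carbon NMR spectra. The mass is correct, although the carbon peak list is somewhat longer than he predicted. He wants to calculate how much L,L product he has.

Ordinary NMR can distinguish diastereomers but gives identical spectra for enantiomers. Four possible stereoisomers therefore produce at most two sets of signals.

Suppose hot base independently inverts fractions p of the aspartate centres and q of the alanine centres. The L,L and D,D forms share one set, with weight (1−p)(1−q) + pq. The D,L and L,D forms share the other, with weight

f = p(1−q) + q(1−p).

Setting p = q = 0.1 gives f = 0.18, and complete racemization gives 0.5. Modest inversion thus creates a substantial second spectrum at unchanged mass, so his surplus lines deserve attention.

He can obtain f by dividing the second isomer's resolved methoxy integral by the sum for that pair, assigning it with a D-alanine reference. The remainder, 1−f, is only an upper limit on the L,L fraction until chiral HPLC excludes D,D.

Lowering f requires suppressing inversion. He should make the sulfamoyl chloride with sulfuryl chloride and no base, then couple briefly, adding triethylamine last on ice. Since base-driven inversion remains a hypothesis, he should then measure f again.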